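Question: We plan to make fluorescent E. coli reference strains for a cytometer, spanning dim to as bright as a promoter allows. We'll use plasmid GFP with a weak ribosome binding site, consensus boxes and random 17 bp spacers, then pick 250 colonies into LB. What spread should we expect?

Best answer: You're counting on a diverse pool coming through cloning intact. When recovery varies with sequence, part of a pool can vanish while the rest looks complete. Genome assemblies built from short reads can lack whole regions at extreme GC content, possibly from library bias, despite excellent coverage.

Your missing regions would probably be the strongest promoters, so expect a believable spread with its top cut off.

Near-optimal libraries can lose most variants before colonies form, weak translation notwithstanding, and survivors are enriched for motifs that hold transcription down. Clone 15 bp spacer and promoterless controls in parallel, with replicate assemblies and matched DNA and cells. Compare yields and several dozen sequences per library. If colonies are scarce or motifs skewed, label your top strain "brightest recovered", since the true maximum remains unknown.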